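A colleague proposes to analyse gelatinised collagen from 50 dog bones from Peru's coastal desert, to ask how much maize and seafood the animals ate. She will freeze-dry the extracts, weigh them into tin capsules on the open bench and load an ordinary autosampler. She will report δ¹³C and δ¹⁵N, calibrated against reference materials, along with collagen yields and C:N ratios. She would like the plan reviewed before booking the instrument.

The plan is sound. Ancient desert collagen does call for extra care when the target is δ²H, because part of its hydrogen trades places with hydrogen in the surrounding moisture. After two hours of online, evacuated equilibration at 60°C, that share is about 6% in gelatinised material, well below the often quoted 17–25%. Laboratories do not all obtain the same share, so a hydrogen analyst should measure it in-house with two waters and correct each sample accordingly.

Her measurements, however, are of carbon and nitrogen. Swapping hydrogen atoms changes neither isotope ratio, and it leaves the C:N ratio untouched as well. No exchangeable fraction enters any of her calculations, so its size cannot affect what she concludes about the dogs' food. Paired water treatments would only use up collagen and instrument time.

Open-bench weighing and the ordinary autosampler are appropriate, and her yields and C:N ratios provide the usual screen for preservation. She should book the instrument and proceed as written.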